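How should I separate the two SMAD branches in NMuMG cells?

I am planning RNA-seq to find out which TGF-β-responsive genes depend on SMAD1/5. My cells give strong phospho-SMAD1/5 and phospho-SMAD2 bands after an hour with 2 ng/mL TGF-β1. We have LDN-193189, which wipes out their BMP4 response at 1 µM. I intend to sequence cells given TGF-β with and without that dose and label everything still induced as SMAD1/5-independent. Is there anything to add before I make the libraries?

Best answer: Add a low dose of SB-431542. Although 1 µM LDN-193189 abolishes the BMP response, it only partly reduces SMAD1/5 phosphorylation caused by TGF-β. Genes sustained by the remainder would wrongly land on your independent list.

In this pathway TGFBR1 activates ACVR1, which phosphorylates SMAD1/5. One unproven explanation for the remainder is that inhibited ACVR1 still holds SMAD1/5 close enough for TGFBR1 to phosphorylate it inefficiently. Because SMAD1/5 phosphorylation is more sensitive to TGFBR1 inhibition than SMAD2 phosphorylation is, a little SB-431542 can finish the job selectively.

Before sequencing, do the following.

1. Run a time course to locate the peak, usually around one hour. The signal often fades by itself, so a late harvest can resemble inhibition.
2. Pair 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. The customary 10 µM would shut down both branches.
3. Prepare unstimulated wells and TGF-β wells containing vehicle, each drug separately, the pair, or 10 µM SB-431542. Keep BMP4 with and without LDN-193189 as your drug activity control.
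4. Blot for phospho-SMAD1/5 and phospho-SMAD2, and normalize the intensities. For each, the fraction remaining is (inhibited − unstimulated) / (TGF-β alone − unstimulated). The evidence on how much survives LDN-193189 is qualitative, so you need your own measurement.
5. Titrate to the lowest SB-431542 concentration at which the pair brings phospho-SMAD1/5 to baseline and leaves phospho-SMAD2 nearly unchanged. The suggested range comes from only a few mammary lines, so repeat this whenever you change cells.
6. Check by qPCR that ID1 and ID3 induction drops sharply while induction of JUNB, a SMAD3 target, persists. If JUNB suffers, use less SB-431542.

Then make your libraries using the validated pair. Where possible, confirm key findings by deleting both SMAD1 and SMAD5, since an incomplete knockdown can hide a real dependence.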